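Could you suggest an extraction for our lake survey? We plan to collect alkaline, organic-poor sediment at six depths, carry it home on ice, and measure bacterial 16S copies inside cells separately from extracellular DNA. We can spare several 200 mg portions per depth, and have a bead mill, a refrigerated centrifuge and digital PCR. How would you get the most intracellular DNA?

The choice to think about is whether your target will be released while the bulk material is still around it. Including everything captures whatever clings to that material, but the material may also take a share, possibly by binding what is released or by protecting it from release. The cause is unproven.

For you, the gain is cells attached to grains, and the possible cost is DNA from every cell in the tube. If the cost is larger, the lake will seem to hold fewer bacteria than it does.

Even 200 mg of sediment can lose more intracellular DNA than it contributes, so start by separating cells before lysis. Mix each portion gently with 800 µL of 0.12 M sodium phosphate, pH 8, and 50 mg of acid-washed polyvinylpolypyrrolidone. Spin at 500×g for 10 minutes at 4 °C, then wash twice more with 400 µL of buffer. Spin the pooled supernatants at 10,000×g for 30 minutes. Purify extracellular DNA from the liquid, and bead-beat only the pellet.

Results differ between labs, and returning the solids can help in soil, so test your own material. Spike replicates with gram-positive and gram-negative cells, and extract the pellet, the solids and both together. If the combination gives less than the pellet alone, keep the solids out.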